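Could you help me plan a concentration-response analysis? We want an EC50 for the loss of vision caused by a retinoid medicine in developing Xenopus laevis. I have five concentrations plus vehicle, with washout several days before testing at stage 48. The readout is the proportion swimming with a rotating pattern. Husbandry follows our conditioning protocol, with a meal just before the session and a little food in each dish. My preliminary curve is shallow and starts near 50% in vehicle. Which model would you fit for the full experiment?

Collect the full data set after a 24-hour fast, and choose the model afterward. Food before and during a session is right for avoidance conditioning, where hunger prevents learning. In a pattern test, it often leaves tadpoles too inactive to show a direction.

Your response is a product: P(following) = P(scorable) × P(following among scorable animals). Blind swimmers go the right way about half the time by accident, so a vehicle value near 50% leaves very little room to detect visual loss. If the medicine also changes appetite, the curve could partly describe how much each group ate. No choice of model can separate those effects from the totals alone.

Here is the plan.

1. Pilot the fast in vehicle and top-concentration animals, confirming that most swim and that they stay healthy. One day is a customary starting point whose benefit has not been quantified, and animals reared above 16°C may need less.
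2. For the main run, move every group into clean medium after a final meal, 24 hours before its test. Omit all later feeds and the food in the dishes.
3. Set up several 15 cm dishes per concentration, with three to five animals each. Include blind controls if you have them, to locate the bottom of the curve.
4. Rotate the pattern near the rim at about 18 degrees per second. Record clockwise, counterclockwise and other after 15 minutes, noting which animals are motionless. Repeat in reverse, average the two following fractions, and resume feeding at once.
5. Verify that a clear majority of vehicle animals follow. If they do not, look first for inactivity and residual food.
6. Plot both terms of the product against concentration. Where even fasted animals barely swim, you cannot attribute the low score to vision.
7. If scorability stays high, fit a logistic curve with dishes as replicates, allowing the lower plateau to sit near chance. Report its midpoint with a confidence interval.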